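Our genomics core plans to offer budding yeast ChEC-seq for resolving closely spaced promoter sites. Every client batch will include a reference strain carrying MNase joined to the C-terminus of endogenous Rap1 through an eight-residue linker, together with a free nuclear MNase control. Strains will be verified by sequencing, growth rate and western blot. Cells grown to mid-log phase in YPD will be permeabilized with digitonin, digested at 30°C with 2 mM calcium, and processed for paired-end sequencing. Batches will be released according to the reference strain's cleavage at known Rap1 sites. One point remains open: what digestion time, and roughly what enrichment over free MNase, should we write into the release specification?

The familiar ChEC-seq timings, with specific cleavage within tens of seconds and background building over minutes, depend on the tethered nuclease reaching DNA beside its binding site. As I recall, the usual Rap1 fusion has a linker of roughly thirty residues, including an epitope tag. Your medium, permeabilization and calcium are conventional, so the main question is whether that performance carries over to eight residues.

Eight residues span at most about 3 nm, and usually much less. Rap1 binds DNA through its central Myb-like domains, whereas your MNase follows a separate C-terminal domain that recruits Rif and Sir proteins. The intervening sequence may be flexible enough to bring the enzyme to DNA, but the short tether could also hold it away or restrict it to a subset of sites. I cannot tell which from the domain layout. Longer digestion would not necessarily compensate, because untargeted cutting of accessible promoters accumulates too.

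Loss of Rap1 function is a smaller concern, since the protein is essential and your growth check would reveal serious impairment. Sequencing and the western cover construct errors and degradation. However, a strain could pass all three and barely cut at its sites. Because Rap1 sites generally lie in nucleosome-depleted DNA, it could even show plausible peaks that free MNase reproduces. That control would expose the problem, but a specification written beforehand could leave you failing every good batch. Enrichment also depends on control expression, window size and normalization, so no general fold value applies.

I would therefore leave both numbers out until you have run one qualification experiment, comparing your fusion, a conventional long-linker fusion and free MNase in three independent cultures, without calcium and at about 15, 30, 60 and 300 seconds. Choose the earliest time giving reproducible motif-flanking cleavage above free MNase, and set the threshold from the replicate spread. Thirty seconds is a reasonable guess for the long linker, but the eight-residue strain may have no usable window, in which case the long-linker strain should become your reference.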